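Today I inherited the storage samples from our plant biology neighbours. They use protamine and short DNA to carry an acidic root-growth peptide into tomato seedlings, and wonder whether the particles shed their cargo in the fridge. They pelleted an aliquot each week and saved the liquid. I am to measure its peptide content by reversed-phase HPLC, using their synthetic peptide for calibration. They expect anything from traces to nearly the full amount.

That wide range makes me wary. Part of an acidic peptide can remain in the instrument, especially from concentrated injections short of protamine. A dilute sample coming next would inherit it, and I'd call that leakage. Losses from pure standards would exaggerate free peptide further. I can't count on extra acetonitrile to clear it.

Since the particles are already gone, I can safely add protamine without disturbing binding. Each calibrant and weekly sample gets 10 µL at 1.5 mg/mL per 190 µL, making 75 µg/mL added. Calibrating on the original concentrations takes care of the dilution.

The evidence for this extends to just one peptide and system, and isn't quantitative, so I'll test it first. Protamine-only blanks will follow the top calibrant with and without the addition, and the former should leave negligible peptide. The response should also be unchanged up to my highest expected protamine total. Otherwise I'll try adding more.

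Before comparing weeks, I also want no haze, no overlap with protamine, and good recovery of peptide added to a saved sample.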